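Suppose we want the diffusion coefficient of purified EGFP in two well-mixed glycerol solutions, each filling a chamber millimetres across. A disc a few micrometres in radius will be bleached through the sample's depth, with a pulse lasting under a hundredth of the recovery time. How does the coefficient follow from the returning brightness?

Recovery comes from random walks, whose mean squared lateral displacement is 4Dt. Refilling time therefore scales as w²/D for disc radius w. Solving the diffusion equation for one species, an instant bleach and an unlimited reservoir gives the half-time t½ = 0.224w²/D.

In nuclei, boundaries, lengthy bleaches and possibly a small slow pool undermine those premises. Labs' findings on that pool conflict, so nuclear fits need checking by simulation. Here, purified protein in a large, uniform, briefly bleached solution satisfies every premise. Measure each half-time and calculate D = 0.224w²/t½.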